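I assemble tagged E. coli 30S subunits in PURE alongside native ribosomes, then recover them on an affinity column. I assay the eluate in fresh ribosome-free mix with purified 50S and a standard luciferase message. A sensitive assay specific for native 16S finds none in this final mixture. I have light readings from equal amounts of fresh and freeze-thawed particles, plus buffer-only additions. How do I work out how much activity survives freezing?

The usual first move is to divide thawed activity by fresh activity, and here that is right. Subtract the buffer control from both, use readings within the linear range, and average the ratio across independent preparations.

If native 30S remained during the assay, they would also make luciferase. You would then need a reporter they ignore, verified in your own mix because labs disagree on how silent published orthogonal sites are. Your final mixture has no detectable native 16S, so the standard message reports on your recovered particles.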